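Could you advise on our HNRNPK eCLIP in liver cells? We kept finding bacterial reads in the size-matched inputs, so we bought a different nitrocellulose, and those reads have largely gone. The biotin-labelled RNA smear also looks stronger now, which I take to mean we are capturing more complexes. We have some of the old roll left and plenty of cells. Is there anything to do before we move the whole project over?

A CLIP smear can include non-crosslinked sample RNA, in an amount that depends on the membrane product. It is typically a little under a tenth of the signal and occasionally a fifth or more, although few products have been examined. A membrane carrying less foreign RNA can retain more of yours, so the stronger smear need not mean more complexes.

First, immunoprecipitate HNRNPK from equal quantities of cells with and without UV, and ligate biotinylated cytidine in place of the adapter. Divide both samples between the old and new membranes. Using a single unsaturated exposure, quantify your usual cutting window and subtract nearby background. For each product, divide the UV signal by the no-UV signal. One over that ratio is roughly the fraction independent of UV. Ratios under about five deserve attention, and a no-UV lane that fades on the old roll points to retention by the new one.

Even then, don't abandon the new product, because this background generally has little effect on binding profiles. Make replicate libraries on both and compare peak enrichment over input, significant peaks, and repetitive and abundant RNA families. If the membranes agree about as well as replicates do, go ahead and switch.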